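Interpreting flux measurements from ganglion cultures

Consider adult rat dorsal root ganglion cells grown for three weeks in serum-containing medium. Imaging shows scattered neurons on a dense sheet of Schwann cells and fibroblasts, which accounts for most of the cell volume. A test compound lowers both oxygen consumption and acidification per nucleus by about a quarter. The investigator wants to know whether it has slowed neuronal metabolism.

Report this as a mixed-culture effect, and repeat the experiment with enriched neurons before making a neuronal claim. Cell counts can overstate the glial contribution the day after dissociation, when large neurons sit among tiny companions and may dominate both signals. Here, however, the supporting cells have grown to form most of the living material, so they could readily explain the decrease. Enrich the neurons, verify purity with NeuN and DAPI, and compare compound with vehicle on one plate, using background-corrected rates per cell from several independent preparations.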